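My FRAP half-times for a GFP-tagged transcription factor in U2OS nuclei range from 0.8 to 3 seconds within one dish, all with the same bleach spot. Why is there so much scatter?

My best bet is real variation between cells, led by expression level. Once specific binding sites fill up, the extra protein is mostly free, so brighter nuclei tend to recover faster. A nearly fourfold range is plausible with transient transfection. Plot half-time against background-subtracted pre-bleach intensity, using identical imaging settings. If they correlate, restrict yourself to a narrow window of dim cells, or move to a low-expressing stable line or knock-in.

Next is spot placement, since nucleoli, dense chromatin and foci all change local binding, and the nuclear edge restricts refilling. Go back through the pre-bleach images, and in future bleach uniform nucleoplasm at mid-height, a couple of microns from any boundary.

Third is measurement noise or unstable fitting, particularly in dim cells. Subtract background, normalize to whole-nucleus intensity, and discard cells that drift. Aim for a frame every 50 to 100 ms and record for 30 to 60 seconds, because a poorly defined plateau shifts the half-time. Check that bleach depth is similar between cells too.

The quickest way to separate these is to take about ten nuclei and bleach each three times, twice at the same position and once elsewhere, allowing full recovery in between. Disagreement at the same position points to measurement, although a consistent shift on the second bleach can reflect an immobile fraction or photodamage. Disagreement only between positions points to local environment. If each nucleus agrees with itself but differs from its neighbors, the variation is between cells.

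If brightness doesn't explain that variation, consider cell cycle or the factor's activation state, and try a PCNA marker or a defined stimulus. Also plot half-time against time on the stage, which exposes temperature or pH drift.

Some spread will remain. Collect 20 to 30 cells per condition on each of three days, show every cell, and run statistics on the daily means.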